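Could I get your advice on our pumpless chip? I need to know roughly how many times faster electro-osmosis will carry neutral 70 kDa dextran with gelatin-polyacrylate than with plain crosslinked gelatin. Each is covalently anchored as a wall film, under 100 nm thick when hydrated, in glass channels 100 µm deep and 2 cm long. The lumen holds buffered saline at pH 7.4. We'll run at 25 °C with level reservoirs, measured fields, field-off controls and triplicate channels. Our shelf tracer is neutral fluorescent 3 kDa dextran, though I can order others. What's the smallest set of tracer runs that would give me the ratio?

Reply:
The number of runs turns on whether your 3 kDa dextran can stand in for the 70 kDa one. The strongest objection is sieving, since the two gels could admit the small molecule and exclude the large one to different degrees. That could matter greatly if gel filled the channel, though labs report mixed results on how tracer size affects electro-osmotic mobility in gels. Your two films, however, occupy at most 0.2% of its depth. They set the electro-osmotic slip at the wall, and virtually all the tracer travels in open saline, where a neutral molecule of either size moves with the liquid.

Diffusion differs too, with the small dextran spreading several times faster. This broadens a band without moving its centre, and both sizes sample the channel depth within roughly a minute or two. Retention on the walls could separate them, but neutral dextran has little affinity for either coating at physiological salt, and your neutral label avoids an electrophoretic contribution. None of this warrants ordering another tracer.

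Heating is worth considering because saline conducts well. At a modest field, around 20 V/cm, a shallow glass channel should shed the heat readily, and any small viscosity change will be shared by both coatings and largely cancel in the ratio.

The remaining risk is a small denominator. Plain gelatin may carry little net charge at pH 7.4, so its flow could be slow enough for slight pressure differences to compete. Your level reservoirs and field-off controls cover the initial drift, although pumping gradually builds its own opposing head. Take velocities over the same short interval just after switching on. If gelatin's movement cannot be distinguished from drift, quote the ratio as a lower bound.

I would run the shelf 3 kDa dextran in three channels of each coating, six runs in all, with your planned field-off readings. Subtract drift from each velocity, divide by the measured field, and take the ratio of the two means. I am confident that it will represent 70 kDa dextran well within the accuracy you need.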